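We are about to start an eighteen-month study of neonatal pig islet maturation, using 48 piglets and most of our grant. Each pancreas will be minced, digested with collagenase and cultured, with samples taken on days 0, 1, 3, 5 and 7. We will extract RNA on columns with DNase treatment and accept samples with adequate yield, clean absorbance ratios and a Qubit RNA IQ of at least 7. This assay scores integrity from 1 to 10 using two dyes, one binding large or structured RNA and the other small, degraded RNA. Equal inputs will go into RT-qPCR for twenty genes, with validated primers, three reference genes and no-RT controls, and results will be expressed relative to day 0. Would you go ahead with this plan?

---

The design depends on RNA being comparably intact on every day, and the tissue makes that doubtful. Freshly digested pancreas contains abundant acinar cells rich in ribonuclease, which largely disappear during culture. Neonatal tissue carries less enzyme than adult tissue, but damage is still likely to be worst on days 0 and 1. Every result is expressed relative to day 0, so any bias there would enter every curve, and 48 piglets would only make it more precise.

Genomic DNA and poor amplification are unlikely explanations for a false trend, given the DNase, no-RT controls and validated primers. Acinar loss will itself enrich endocrine transcripts, but that is a real change in the cultures and limits interpretation without invalidating the measurements. Degradation is less well covered. Yield and absorbance do not reveal it, and three reference genes correct it only insofar as their signals decay like those of all twenty targets.

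That leaves the IQ threshold as the safeguard. The large-RNA dye also binds structured RNA, and ribosomal RNA can remain extensively folded after being cut. A partly degraded sample could therefore keep its signal and score above 7, although electrophoresis would show badly eroded ribosomal peaks. This is a risk inferred from how the assay works, and its size in these samples is unknown. However, nothing else in the plan would clearly expose it, and improving RNA quality could pass for maturation.

The full study should wait for a short pilot. Two or three pancreases should go through the exact protocol, with RNA from all five days measured by both IQ and capillary electrophoresis. If the early samples are intact and comparable with the later ones, the plan can proceed as written. If they pass IQ but show degraded traces, early sample washing and lysis need improving before more piglets are used, and electrophoresis should become the acceptance test. Although the pilot may find nothing, the case for running it before committing most of the grant is strong.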